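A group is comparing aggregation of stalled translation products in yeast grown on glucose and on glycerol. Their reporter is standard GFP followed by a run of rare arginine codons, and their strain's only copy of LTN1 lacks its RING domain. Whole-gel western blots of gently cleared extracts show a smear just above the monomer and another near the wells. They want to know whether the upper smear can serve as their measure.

Visible aggregate requires chains that survive, gain CAT tails and accumulate. Active Ltn1 prevents survival by ubiquitylating lysines. Removing those lysines restores tailing but lowers GFP's abundance, so cells with active Ltn1 call for a more tolerant carrier, such as Protein A ZZ on a ribozyme-cleaved mRNA.

Here, however, Ltn1 lacks the RING domain it needs for ubiquitylation. Chains therefore survive with their lysines, and standard GFP is suitable. Compare the upper smears at equal loading, score the lower, tailed smear separately, and confirm that deleting RQC2 removes both.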